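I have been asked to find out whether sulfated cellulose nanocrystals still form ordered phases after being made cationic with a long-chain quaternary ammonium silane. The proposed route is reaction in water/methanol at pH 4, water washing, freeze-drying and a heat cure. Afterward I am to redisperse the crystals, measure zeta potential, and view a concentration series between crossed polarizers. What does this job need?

Before anything else, I should take small portions through the route at pH 4 and at pH 8. Each gets 2 h of silane premixing at room temperature and 24 h with the crystals. After curing, I will wash with water and ethanol, then require a positive zeta potential and infrared bands near 2850 and 1467 cm⁻¹ beyond those of untreated crystals.

My concern is that certain cellulose nanofibrils, washed before curing, keep essentially no octadecyl ammonium silane from pH 4, while pH 8 leaves them durably treated and positive. That has not been established for sulfated crystals. Still, without checking, I could credit the silane for ordering that belongs to unmodified cellulose.

I also need to look at dispersion. The fibril product made at pH 8 contains particles of about 10 µm, and anything similar here might disturb assembly.

I will stay with pH 4 if it passes. Failing that, I will prepare the concentration series from pH 8 material once it meets the same requirements.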